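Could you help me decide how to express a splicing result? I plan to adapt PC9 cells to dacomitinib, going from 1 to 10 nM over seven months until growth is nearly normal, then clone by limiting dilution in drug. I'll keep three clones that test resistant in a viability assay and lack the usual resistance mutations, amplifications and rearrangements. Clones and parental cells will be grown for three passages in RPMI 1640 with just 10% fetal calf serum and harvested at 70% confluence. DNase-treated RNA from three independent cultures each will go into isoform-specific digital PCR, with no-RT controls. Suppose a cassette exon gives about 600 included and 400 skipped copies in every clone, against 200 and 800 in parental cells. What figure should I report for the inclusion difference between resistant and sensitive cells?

The natural measure is percent spliced in (PSI), which is included copies divided by included plus skipped copies. Each clone gives 600/1000, or 60%, and parental cells give 200/1000, or 20%. RNA input cancels within each ratio, and digital PCR is fairly insensitive to differences in amplification efficiency.

The main question is whether the clones are still resistant after three passages without dacomitinib, since resistance lacking a known genetic cause can be reversible. However, rapid reversion is most typical of briefly selected, slowly growing tolerant cells. These clones will have come through seven months of selection and expansion from single cells in drug, so substantial reversion of all three within roughly one to two weeks is unlikely. Partial reversion would also tend to shrink a resistance-linked difference, whereas every clone shows the same large shift. The drug-free passages usefully remove the acute effects of EGFR inhibition, and a viability assay at harvest would document the phenotype.

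The figure to report is ΔPSI = +40 percentage points, from 20% inclusion in parental cells to 60% in resistant clones, with each clone's value and uncertainty shown.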